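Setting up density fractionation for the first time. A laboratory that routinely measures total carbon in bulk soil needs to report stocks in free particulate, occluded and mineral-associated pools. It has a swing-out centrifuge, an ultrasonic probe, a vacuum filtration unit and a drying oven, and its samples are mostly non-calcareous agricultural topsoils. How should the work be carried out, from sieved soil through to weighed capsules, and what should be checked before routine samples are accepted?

Use low-nitrogen sodium polytungstate at 1.8 g/cm³, or 1.6 if matching studies that use it.

1. Gently invert 10 g of air-dried, 2 mm sieved soil in 40 mL of solution. Stand for 30 minutes, then centrifuge at 3,500 g for 45 minutes.
2. Filter off the floating free fraction (0.45 µm) and repeat.
3. Refill, sonicate on ice at about 400 J/mL (calibrated calorimetrically in the solution), centrifuge and collect the occluded fraction.
4. Rinse the light fractions to below 50 µS/cm. Drain the pellet but leave it unwashed, as rinsing the sodium-saturated soil can remove carbon. If separating sand at 53 µm, dry down all the sieving water with the fines.
5. Dry at 50 °C, weigh and grind. Encapsulate 2-5 mg of light or 20-40 mg of heavy material, acid-fumigating any containing carbonate. Calculate the heavy pool from its mass including salt.

Before accepting samples, check blanks and the reagent's carbon and nitrogen, and optimise sonication on contrasting soils. Aim for 90-105% carbon recovery and triplicates within about 10%. Retained salt will inflate mass recovery. Stocks also require bulk density, depth and stone content.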